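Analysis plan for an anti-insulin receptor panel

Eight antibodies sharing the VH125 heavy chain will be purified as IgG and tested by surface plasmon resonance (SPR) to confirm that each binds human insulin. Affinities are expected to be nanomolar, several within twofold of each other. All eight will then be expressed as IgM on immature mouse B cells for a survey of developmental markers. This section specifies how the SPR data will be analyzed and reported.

All eight clones enter the cell survey whatever their affinity order, so SPR has only to establish that each IgG binds. Rank matters when it is used to choose among close candidates for a B cell model, because an anti-insulin clone about twofold weaker by SPR can retain antigen roughly ten times longer on cells. Such a choice is best made on cells at matched receptor levels. Here a swapped order cannot remove a candidate, and the standard analysis is sufficient.

Each IgG will be tested against an insulin concentration series, with a nonbinding IgG as the negative control. Reference-surface and buffer-blank responses will be subtracted. Binding will be considered confirmed when the corrected response rises with concentration and reproducibly exceeds the control. Where a one-to-one model fits adequately, KD will be reported with its uncertainty and described as a property of the purified IgG.

No additional ranking assay will be scheduled. Binding will be confirmed by SPR as planned, and the full panel will proceed to expression.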